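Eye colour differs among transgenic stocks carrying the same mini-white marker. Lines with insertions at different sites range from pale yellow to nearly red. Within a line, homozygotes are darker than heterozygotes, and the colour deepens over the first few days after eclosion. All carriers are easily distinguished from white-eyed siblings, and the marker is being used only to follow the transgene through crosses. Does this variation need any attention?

No, this is normal mini-white behaviour, and you can carry on with your crosses. Each observation has a routine explanation:

1. Lines differ because the chromatin and enhancers around each insertion affect how strongly mini-white is expressed.
2. Homozygotes are darker because two copies produce more pigment than one.
3. Colour deepens because pigment continues to accumulate after eclosion.

You may also find that males are darker than heterozygous females, particularly with X-linked insertions, because of dosage compensation.

For following a transgene, all you need is a clear difference between coloured and white eyes. Keep the crosses in a white mutant background, since a wild-type white allele will mask the marker, and look closely at newly eclosed virgins from the palest lines. If one is doubtful, hold her separately for a day or two and score her again.

It helps to note each line's heterozygous colour at a fixed age. Shade is then a useful guide to copy number among flies of the same line, age and sex, although it does not reliably tell you how strongly the linked transgene is expressed. If you later combine two mini-white insertions, follow the chromosomes with marked balancers or confirm by PCR, because a dark insertion can hide a pale one.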